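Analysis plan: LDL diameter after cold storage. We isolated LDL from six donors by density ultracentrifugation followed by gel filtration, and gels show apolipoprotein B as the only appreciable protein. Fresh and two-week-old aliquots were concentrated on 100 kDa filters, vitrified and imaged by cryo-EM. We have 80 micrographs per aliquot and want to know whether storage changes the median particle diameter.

Measure the LDL directly from these micrographs and compare the paired medians as usual.

Direct sizing becomes unreliable when the material on a 100 kDa filter is whole plasma. Immunoglobulins, fibrinogen and some albumin then stay behind and overlap the LDL in projection, so that detection favors larger particles. Here the LDL was purified before it reached the filter, and the gels show that those proteins are essentially absent. No further cleanup or masking control is needed.

We will select thin vitreous ice and conceal the storage labels from the annotator. We will outline every separate particle away from the carbon edge and calculate its equivalent diameter as 2 × √(area/π), using the calibrated pixel size. Enlarged particles will stay in the analysis, and aggregates will be tallied separately. Any automated outlines will be checked against manual ones from both conditions.

For each donor, we will subtract the fresh median from the stored median. We will report the mean of these six differences with its 95% confidence interval, treating the donor as the unit of replication.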